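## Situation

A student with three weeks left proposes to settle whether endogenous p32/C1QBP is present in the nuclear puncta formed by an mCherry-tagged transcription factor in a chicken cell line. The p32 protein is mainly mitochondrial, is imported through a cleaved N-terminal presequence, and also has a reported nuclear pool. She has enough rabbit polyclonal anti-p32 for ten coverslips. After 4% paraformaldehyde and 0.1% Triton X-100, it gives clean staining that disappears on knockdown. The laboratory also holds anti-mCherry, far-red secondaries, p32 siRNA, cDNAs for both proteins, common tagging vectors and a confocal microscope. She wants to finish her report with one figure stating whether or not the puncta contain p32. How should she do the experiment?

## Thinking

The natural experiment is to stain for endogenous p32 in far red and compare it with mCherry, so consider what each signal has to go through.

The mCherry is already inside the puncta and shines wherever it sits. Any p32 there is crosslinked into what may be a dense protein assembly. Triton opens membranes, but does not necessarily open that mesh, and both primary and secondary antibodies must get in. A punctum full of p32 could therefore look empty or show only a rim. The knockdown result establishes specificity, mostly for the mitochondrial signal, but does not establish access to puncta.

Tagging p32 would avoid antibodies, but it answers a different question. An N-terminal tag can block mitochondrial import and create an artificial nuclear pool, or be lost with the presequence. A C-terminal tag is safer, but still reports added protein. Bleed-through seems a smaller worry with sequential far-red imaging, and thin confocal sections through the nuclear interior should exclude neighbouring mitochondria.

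Access is only half of the detection problem, though. An antibody that enters must still find an exposed epitope, and the contacts that would hold p32 in a punctum could bury those. Staining mCherry cannot test that, because it uses another antibody on another protein. To believe a blank, she needs to see anti-p32 succeed in puncta where p32 is independently visible.

For that purpose, an artificial nuclear pool is just what she wants. She can replace the presequence with GFP, so that the mature protein escapes mitochondrial import, and express it with the mCherry factor. Its location would prove nothing about endogenous recruitment, but it would supply a known target.

I would have her make this construct first and check by fluorescence whether it enters the puncta, which costs no antibody. She should then stain four fusion coverslips alongside three control and three siRNA coverslips without the fusion, all identically in far red. Diffuse fusion in the same cells will show whether the antibody recognises the construct.

Endogenous enrichment that disappears on knockdown is evidence of presence. If there is none, she can write “not detectably enriched” provided that the antibody reproduces the GFP enrichment in the puncta. If those stay unstained, or GFP never collects there, the figure must leave the question unresolved.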